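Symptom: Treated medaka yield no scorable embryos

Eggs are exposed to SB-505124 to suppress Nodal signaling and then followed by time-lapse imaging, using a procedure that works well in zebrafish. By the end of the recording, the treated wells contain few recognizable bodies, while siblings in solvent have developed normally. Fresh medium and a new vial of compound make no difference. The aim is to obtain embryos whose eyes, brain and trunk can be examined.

First check: Find out what stage the embryos had reached when the compound was added. Zebrafish procedures often begin at the 4-cell stage, but exposure before the blastula stage is reported to make medaka disintegrate. Simply diluting the drug may not help, because a concentration series started entirely during cleavage can miss the workable period.

Correction: Repeat the experiment with a later start.

1. Free the eggs from their clusters with forceps, without dechorionating them.
2. Place them in 24-well plates at 28 °C in plain rearing solution (17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4).
3. Withhold the compound until you can see that they are blastulae. This is the decisive step. Stages 10–11 fall about 6–8 hours after fertilization. Exclude younger embryos, and treat before gastrulation, by which time Nodal has already signaled.
4. Begin continuous exposure at 7.5 µM, with matching solvent for sibling controls. Multiply the final volume by the target concentration and divide by the stock concentration to find the amount. For 4 mL, this gives 3 µL of a 10 mM stock. The thick chorion does not call for the 50 µM used in zebrafish.
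5. Acquire images at 5-minute intervals between about 8 and 45 hours after fertilization, maintaining 28 °C.

Verification: Successful treatment leaves embryos in one piece, with absent somites, severe central nervous system abnormalities and frequently fused eyes. Yolk, oil droplets and filaments make these hard to see until late segmentation. Log disintegration as a separate outcome. If the defects are mild, change the dose without moving the start earlier.

Limits: The cause, frequency and dose dependence of the disintegration are unknown, and these settings come from one laboratory's strain. With a different strain or inhibitor, run a grid of starting stages and concentrations, assessing survival and phenotype independently.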